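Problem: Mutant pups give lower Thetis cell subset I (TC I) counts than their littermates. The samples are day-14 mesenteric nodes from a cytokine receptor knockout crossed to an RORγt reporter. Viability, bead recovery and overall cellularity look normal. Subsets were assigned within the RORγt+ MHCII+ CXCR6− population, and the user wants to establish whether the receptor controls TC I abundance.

Possible cause: The mutant cells may simply be dimmer. Even in normal pups, TC I carry so little RORγt that approaching half fall below the reporter cutoff. A further dip in expression would look like cell loss.

Fix: Reanalyse both genotypes with the RORγt gate deleted. Pass live CD45+ singlets through lineage-negative, CXCR6− and MHCII-high gates, then accept all NCAM1+ cells above a fluorescence-minus-one boundary. Restain fresh samples if NCAM1 was omitted. Calculate each total as events × (beads added ÷ beads acquired) ÷ fraction stained.

Interpretation: Tabulate each pup's total and both reporter fractions, taking background from a reporter-free animal. A lower total supports a real deficit. An unchanged total with fewer positive cells points to reduced RORγt expression.

What will not help: Doubling the old counts preserves the ambiguity, and RORγt-Cre tracing fails to mark most reporter-negative TC I.

Caution: This gate has support from only one reporter, age and site. If mutant nodes are inflamed, validate it by checking AIRE or, more convincingly, sequencing sorted cells.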